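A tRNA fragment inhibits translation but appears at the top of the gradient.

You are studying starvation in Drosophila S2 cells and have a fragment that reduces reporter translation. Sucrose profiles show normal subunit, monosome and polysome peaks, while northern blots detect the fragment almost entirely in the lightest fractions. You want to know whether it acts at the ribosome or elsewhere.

Try 2% formaldehyde on intact cells for 10 minutes at room temperature, then quench and lyse by sonication, which fixed polysomes tolerate. Weakly held RNAs can fall off during processing despite normal traces, and customary light fixation may not hold them.

This dose is borrowed from a different RNA and cell type, so test 0, 0.5, 1, 2 and 3%. Follow the proportion of fragment at 40S and heavier. Use the dose where it stops climbing, or the strongest that permits good lysis. Do not back off merely because peaks widen.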